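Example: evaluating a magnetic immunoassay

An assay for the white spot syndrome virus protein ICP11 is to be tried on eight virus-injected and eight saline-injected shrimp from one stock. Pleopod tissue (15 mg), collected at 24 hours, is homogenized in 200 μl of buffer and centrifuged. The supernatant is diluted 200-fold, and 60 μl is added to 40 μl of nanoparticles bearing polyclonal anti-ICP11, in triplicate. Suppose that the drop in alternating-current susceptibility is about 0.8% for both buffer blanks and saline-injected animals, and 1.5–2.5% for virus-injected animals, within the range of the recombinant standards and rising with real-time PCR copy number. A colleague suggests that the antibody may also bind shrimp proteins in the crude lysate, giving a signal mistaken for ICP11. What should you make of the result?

Let's start with what produces the signal. When the nanoparticles bind protein and cluster, they follow the alternating field less readily, and susceptibility drops. A shrimp protein recognized by the polyclonal antibody could do that too, so the suggestion is reasonable.

To explain our result, though, it would have to add 0.7–1.7 percentage points above the blank. The saline-injected animals give us the same tissue from the same stock, with the same injection injury and processing, and they read 0.8%, just like buffer. Ordinary shrimp proteins therefore contribute no detectable signal at this dilution. That is plausible, since we have roughly 75 mg of tissue per ml before dilution and under 0.4 mg per ml afterwards.

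We could refine the objection to a host protein that appears only on infection, which the saline animals would not reveal. It would have to rise from undetectable levels within 24 hours, happen to bind anti-ICP11 well enough to dominate the signal, and track viral copy number. The PCR correlation alone cannot exclude that, but ICP11 is a very abundant viral product and explains everything without those coincidences.

So we should read this as detection of ICP11 in the infected shrimp, with signal increasing with viral load and no evidence of meaningful host cross-reactivity. We can estimate concentrations from the recombinant curve, which already includes the 0.8% background, and correct for dilution. The assay works for these samples as run.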